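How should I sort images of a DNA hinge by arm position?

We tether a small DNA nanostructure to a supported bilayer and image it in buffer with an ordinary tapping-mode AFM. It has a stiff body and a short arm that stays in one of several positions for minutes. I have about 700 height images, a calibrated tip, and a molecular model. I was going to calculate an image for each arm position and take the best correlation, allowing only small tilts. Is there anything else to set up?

Yes, you need to simulate the scanning. A tethered body shifts and rocks between lines, leaving a ragged outline. Correlation counts all pixels equally, so a wrong arm position can win by fitting those edges, even with your calibrated tip and tilt limit.

1. Run molecular dynamics from points along the arm's swing. Cluster into states, aiming for RMSD below 2 Å within states and above 3 Å between them, though your construct may need coarser groups. Keep thousands of snapshots.

2. Render clean images at your pixel size, randomizing position, plausible orientation, tip radius, and half-angle. Sharp tips call for 1–3 nm and 5–30°, but make sure you cover yours.

3. Render a distorted partner for each, drawing a fresh Gaussian displacement from the initial pose for every line. This step matters most. Starting standard deviations are 0.9 nm laterally, 2.5° in tilt, and 5° in-plane, capped at 1.2 nm, 5°, and 10°. Add 0–0.3 nm of white noise.

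4. Adjust the jitter until it covers your most ragged images. Err high, because underestimating it is the costly mistake.

5. Train a vision transformer with a state classifier and denoising decoder on min–max-scaled images. Minimize 100 × mean squared error against the clean image plus classification cross-entropy. Allow at least a million images and a few GPU-days.

6. Zero the background of your real images, center, crop, and classify. Only then find orientation, by fitting the assigned state's central structure to the denoised image.

These settings come from high-speed AFM and rest mostly on simulation, so test on distorted images from held-out trajectories and merge confused states. On real images, check for preserved shape, attention on the arm, plausible tilts, and populations consistent with independent measurements. Arm switching within a scan and deformation by the tip are not modeled.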